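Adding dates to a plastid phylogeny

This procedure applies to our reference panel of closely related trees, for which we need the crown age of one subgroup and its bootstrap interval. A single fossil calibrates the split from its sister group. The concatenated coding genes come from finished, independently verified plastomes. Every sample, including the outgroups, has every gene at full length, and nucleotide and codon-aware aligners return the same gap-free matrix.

Ages can shift with processing when uncertain alignment or incomplete samples change relative node depths. These verified sequences give one matrix under either aligner, and no completeness cutoff would remove anything. Proceed with that matrix.

1. Infer the tree and bootstrap branch lengths once, since reprocessing would duplicate the input.
2. Prime treePL and choose smoothing by cross-validation, so that the settings suit the data.
3. Date the best tree and replicates to obtain the estimate and interval.
4. Name the fossil and clock assumptions, because the interval excludes their uncertainty.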